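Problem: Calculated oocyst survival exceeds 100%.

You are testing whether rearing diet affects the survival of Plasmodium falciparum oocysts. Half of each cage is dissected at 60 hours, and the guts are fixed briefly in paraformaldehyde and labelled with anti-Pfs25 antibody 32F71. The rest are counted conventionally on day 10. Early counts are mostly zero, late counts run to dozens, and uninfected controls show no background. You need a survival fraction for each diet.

Likely cause: The early count has missed parasites. With no further infectious feed, every day 10 oocyst was already present at 60 hours. Antibody 32F71 apparently does not recognise ookinetes after paraformaldehyde, and neither brief fixation nor the oocyst stage can be assumed safe. Clean uninfected controls only exclude false positives.

Check: Fixed oocysts are poorly characterised with this clone, so divide a known infected batch and compare fixed with unfixed staining, including uninfected guts in each treatment.

Remedy: Set aside the early counts, since adding a constant to the zeros would produce an arbitrary ratio. With a new cohort, dissect at 56–62 hours and stain intact, unfixed guts with FITC-32F71 in PBS without detergent. Titrate the antibody, taking 30 minutes at room temperature as a starting point. Wash, mount and image promptly within containment, counting round, green-rimmed bodies on the basal surface.

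For each feed and diet, divide the mean day 10 count by the mean early count. Expect a value near or below one, allowing for sampling error.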